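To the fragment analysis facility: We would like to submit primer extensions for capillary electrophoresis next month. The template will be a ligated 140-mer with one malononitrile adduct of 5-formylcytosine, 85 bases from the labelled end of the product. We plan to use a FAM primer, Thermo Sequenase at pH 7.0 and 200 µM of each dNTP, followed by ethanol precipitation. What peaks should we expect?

Thank you for the details. One base in your template has no single pairing partner, so a uniform sample can split into two populations during copying. When one population is slower to take the next step, it appears as a shorter species, in an amount that depends on the substrate balance.

On templates of about 50 bases, Thermo Sequenase at pH 7.0 incorporates both A and G opposite this adduct. Although A is the partner familiar from conversion sequencing, it is also the one that makes the enzyme pause. We suspect that your longer template will behave similarly, giving a peak or cluster near 85 bases as well as one near 140. That could easily be misread as a failed ligation.

Please send a pilot pair, one with your present mix and one with 37.5 µM dATP, 150 µM dGTP and 75 µM each of dCTP and dTTP, both incubated for two hours at 60 °C. The ratio needs retesting at this length, so we'll compare peak areas and look for extra stops caused by scarce dATP. If the cluster shrinks relative to the full-length peak and no new stops appear, use the low-dATP, high-dGTP mix for the remaining samples.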